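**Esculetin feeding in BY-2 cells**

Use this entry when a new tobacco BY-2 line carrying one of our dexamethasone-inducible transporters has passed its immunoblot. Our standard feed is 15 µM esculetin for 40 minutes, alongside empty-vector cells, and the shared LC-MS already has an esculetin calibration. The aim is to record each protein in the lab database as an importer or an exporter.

1. Profile fed and unfed vector cells for derivatives (+162.053 Da per hexose, including isomers). BY-2 cells glycosylate coumarins rapidly, and unfed cells show the background.
2. Equalise density and give every culture the same dexamethasone treatment, so that only the transporter differs.
3. Feed, filter, and snap-freeze both cells and medium to stop further conversion. Extract cells in acidified methanol.
4. **Quantify esculetin and its glycosides in both fractions**, adding an esculin calibration. This step matters most, because an exporter can increase free cellular coumarin while depleting the larger glycoside store, and so look like an importer.
5. Total the moles per flask in cells (C) and medium (M). Compare (C + M)/dose across lines, because unequal losses distort the result.
6. Calculate C/(C + M), the share retained. Enter "net export" if it is below the control and M is higher, or "net import" for the reverse. A shift between forms alone suggests metabolism or compartmentation.
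7. Leave the direction blank if you have only cellular esculetin. Always leave the transported form unassigned, since intact cells cannot reveal it.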